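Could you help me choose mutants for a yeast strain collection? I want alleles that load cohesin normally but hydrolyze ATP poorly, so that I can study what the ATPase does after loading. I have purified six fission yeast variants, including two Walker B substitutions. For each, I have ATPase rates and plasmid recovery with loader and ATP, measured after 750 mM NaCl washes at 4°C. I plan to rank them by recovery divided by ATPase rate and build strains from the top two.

Remeasure loading before building anything, because your ranking could favor variants that never finish it. Poor hydrolysis can leave DNA enclosed between the loader and Smc3, short of the main ring. That state survives your washes, and a linearization control would also score it as loaded.

1. Repeat the pull-downs, including wild type with ATP, ADP·BeF₃ and no nucleotide. Omit nucleotide once the reactions are stopped.
2. After the cold washes, halve each sample. Give one half **60 minutes at 32°C in 750 mM NaCl** to release stalled DNA, and keep the other in matching buffer on ice.
3. Collect the supernatants, wash cold, rinse in 100 mM NaCl and elute. Calculate 2 × warm-retained DNA / total input, and subtract background.
4. Verify that wild-type ATP recovery mostly persists, analog recovery drops, cohesin stays captured and released DNA is intact. Follow promising variants over time, since this incubation is uncalibrated for them.

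Choose only slow ATPases whose warm recovery approaches wild type. There may be none, since completing loading itself depends on hydrolysis.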